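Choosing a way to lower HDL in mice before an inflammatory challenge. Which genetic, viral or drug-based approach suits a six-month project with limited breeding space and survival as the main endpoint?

I would buy age-matched Apoa1 knockouts and C57BL/6J controls. HDL cholesterol is roughly 70 to 80% lower, you need no breeding, and there is no vector or drug to alter the inflammatory response. Check availability first, since cryorecovery would use up much of your six months.

The alternatives suit different circumstances:

- AAV8 expressing SR-BI from a liver promoter is my fallback if knockouts are unavailable. Pilot 3 × 10^10 to 3 × 10^11 genome copies intravenously against a matched null vector, and challenge after three to four weeks. Excess liver SR-BI also clears LPS and can nearly empty adrenal cholesterol stores, which complicates interpretation.
- AAV8-TBG-Cre at about 1 × 10^11 genome copies is attractive if you already have enough Abca1 floxed mice, because it gives adult-onset depletion with littermate controls.
- Probucol at 0.25 to 0.5% in chow for two weeks is cheap and quick, but its antioxidant effects make it better as supporting evidence.

I would skip CETP transgenics, since the HDL reduction is often smaller and other lipoproteins change too.

Use the first two months to obtain mice, mix bedding between groups, confirm HDL levels and pilot the challenge at 10 to 12 weeks of age. Aim for 70 to 80% control survival so that harm has room to show. For LPS, try 5, 7.5 and 10 mg/kg intraperitoneally from a single lot. Choose cecal ligation and puncture instead if bacterial control is part of the question.

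Run the main study in months three and four as two balanced cohorts. About 25 to 30 mice per group gives 80% power to detect survival falling from 80% to 40%. Follow them for seven days with blinded scoring and predefined humane endpoints. That leaves two months for rescue with apoA-I or reconstituted HDL.

Compare stressed corticosterone and adrenal Oil Red O staining between groups in the pilot, too. Mouse adrenals depend on HDL for cholesterol, so any of these approaches could affect survival through a weak steroid response, though plasma HDL alone cannot tell you. If the response is blunted, or you choose SR-BI, give every group steroid replacement and vehicle arms before attributing deaths to immunity. Judge rescue against each group's own vehicle arm, because steroids can also close a gap by harming controls.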